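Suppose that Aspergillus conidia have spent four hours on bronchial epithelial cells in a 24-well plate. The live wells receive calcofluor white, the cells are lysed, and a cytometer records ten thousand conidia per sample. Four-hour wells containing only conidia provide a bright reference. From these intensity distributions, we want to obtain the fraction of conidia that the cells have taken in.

The usual calculation equates the dim fraction with uptake, overlooking that epithelial cells can make external conidia stain weakly too.

Let f be the internal fraction and q the probability that an external conidium is dim. If all internal conidia are dim, the observed dim fraction is

D = f + (1 − f)q.

Solving gives f = (D − q)/(1 − q), which requires q in coculture. The reference wells supply only its cell-free value, which can be near zero while the relevant value approaches one. In that case, D approaches one whatever f is.

We therefore need an observation independent of q, and position provides it. Prelabel the conidia, fix the cocultures, and mark host membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes). In orthogonal views of full-depth confocal z-stacks, count completely enclosed conidia, I, and surface-bound conidia, S. Then f = I/(I + S) among cell-associated conidia.

How much q varies between cell lines is poorly known, so check whether visibly external conidia stain brightly in yours.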